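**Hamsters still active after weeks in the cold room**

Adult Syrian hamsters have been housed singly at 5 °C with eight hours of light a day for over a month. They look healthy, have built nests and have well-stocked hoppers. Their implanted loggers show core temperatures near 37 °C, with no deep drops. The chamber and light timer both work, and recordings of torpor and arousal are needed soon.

The likely cause is plentiful food. These hamsters are facultative hibernators, and well-fed animals take around three months to start. Shortage is a strong trigger.

1. Confirm approval for food restriction in the cold, since failed arousals can kill. Agree on weight-loss and bout-length limits for rewarming and refeeding.
2. Check that every animal has had three weeks of cold and short days. Shorter acclimation appears to undermine repeated cycling.
3. Aim for 115–135 g. Animals above 140 g often hibernate poorly, so first control weight with about 8–10 g of food daily, adjusted individually.
4. Remove hoards, leaving nests and water.
5. Feed 10 g one day, 5 g the next, and 3 g daily thereafter. Expect torpor about ten days after the first step.

Log temperature at least every 90 minutes, counting only bouts that end in spontaneous rewarming. Watch torpid animals breathe for five minutes daily, and call the veterinarian immediately if breathing is undetectable.

These timings come from one laboratory, and the food type is uncertain. Pilot either chow or sunflower kernels, checking weight loss, onset and arousals.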